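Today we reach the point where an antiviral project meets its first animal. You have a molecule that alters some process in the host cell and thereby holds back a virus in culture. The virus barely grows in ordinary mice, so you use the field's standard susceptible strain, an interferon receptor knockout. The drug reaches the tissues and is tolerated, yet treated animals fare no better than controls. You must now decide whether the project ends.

Ask first what your drug needs from the animal. It works through the host, and you chose a host with part of its defenses removed. If the drug relies on interferon signaling, its benefit can shrink all the way to nothing. Knowing that it acts on protein folding or metabolism does not rule this out.

So put the question to primary cells, ideally before you dose any animals. Prepare marrow-derived macrophages from the knockout strain and from wild-type mice, and compare a nontoxic dose with vehicle under identical conditions. Measure viral RNA and infectious virus, checking that wild-type cells support measurable growth. Take log10 of vehicle titer over treated titer separately for each genotype, because their baselines can differ, and test the interaction between genotype and treatment.

When only wild-type cells are protected, suspend your verdict. When both are protected, take the animal failure seriously. When neither is, suspect an effect restricted to certain cells. This advice rests on little evidence, so verify a genotype difference with receptor blockade. It earns further testing, never automatic advancement.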